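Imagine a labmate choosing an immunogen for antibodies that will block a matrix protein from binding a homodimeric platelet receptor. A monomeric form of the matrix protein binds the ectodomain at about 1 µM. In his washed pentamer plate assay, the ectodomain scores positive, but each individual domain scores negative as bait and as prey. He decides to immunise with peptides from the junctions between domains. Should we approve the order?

Such readings come from whatever prey survives washing, and a dimeric receptor's isolated domain can leave no signal despite binding with near-intact affinity when immobilised for surface plasmon resonance. His blanks therefore don't point to the junctions.

He should capture the biotinylated domains and ectodomain separately on a streptavidin chip in equimolar amounts, inject freshly gel-filtered matrix monomer at 0.1 to 10 µM, subtract a tag-only reference and fit the plateaus for affinity. Hold the order meanwhile, and aim the antibodies at the smallest fragment that binds about as tightly as the ectodomain.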